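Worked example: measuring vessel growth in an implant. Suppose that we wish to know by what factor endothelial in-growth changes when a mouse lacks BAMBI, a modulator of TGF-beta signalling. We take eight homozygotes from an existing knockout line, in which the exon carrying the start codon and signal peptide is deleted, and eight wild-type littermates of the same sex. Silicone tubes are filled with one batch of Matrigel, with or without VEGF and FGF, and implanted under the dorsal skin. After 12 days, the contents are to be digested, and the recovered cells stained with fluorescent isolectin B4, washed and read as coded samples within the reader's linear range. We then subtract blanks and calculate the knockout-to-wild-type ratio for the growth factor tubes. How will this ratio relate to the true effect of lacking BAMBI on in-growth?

The obvious reading is that the ratio estimates the true factor directly. Lectin fluorescence serves as our measure of recovered endothelium, so if the knockout tubes contain twice as much, their blank-corrected signal should be about twice as high.

What could undo this is a knockout that still makes working protein. Deleting one exon does not always abolish a gene's product, because translation can sometimes begin at a later start codon. If a shortened BAMBI kept some activity, we would be measuring a partial loss, and the ratio would probably lie closer to one than the true effect.

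For that to happen here, however, the shortened protein would have to be made in useful amounts and reach the right place. BAMBI is a membrane protein that acts by associating with TGF-beta family receptors, and its signal peptide directs it into the secretory pathway. The deletion removes that signal along with the normal start codon. Any fragment begun further downstream is therefore unlikely to be inserted correctly in the membrane, and it is reasonable to treat these homozygotes as lacking BAMBI function.

The comparison is also well matched, with littermates of one sex, one Matrigel batch and coded readings in the linear range. The tubes without growth factors show how much in-growth occurs unstimulated.

The obvious reading holds. The ratio estimates the fold change in endothelial in-growth under VEGF and FGF, within the sampling error of eight mice per group.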